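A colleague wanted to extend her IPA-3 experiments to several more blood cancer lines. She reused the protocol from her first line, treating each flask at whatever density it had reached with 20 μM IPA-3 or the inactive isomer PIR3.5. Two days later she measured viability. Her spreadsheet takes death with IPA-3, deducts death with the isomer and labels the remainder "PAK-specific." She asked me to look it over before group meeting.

The column labeled "PAK-specific" should go. It assumes that the two isomers do equal damage apart from PAK inhibition, yet PIR3.5 has a toxicity of its own that depends on the line. In HL-60 under her conditions, she could expect it to kill around three times as many cells as IPA-3. Good behavior in her original line is no assurance for the others. This effect is unexplained and thinly documented, so she needs to check it directly.

I recommended repeating the work with vehicle and 5, 10 and 20 μM of each compound, in every line, at her intended density and duration. An isomer result close to vehicle counts against a common redox effect, without establishing specificity. Substantial isomer killing belongs in the report, but it cannot be deducted, and it does not show that IPA-3 misses its target. For those lines she should turn to a chemically unrelated PAK inhibitor and genetic depletion.

Her uneven flasks are the next concern. Thin cultures can load more IPA-3 into each cell, and a line that looks resistant may just accumulate little. She should standardize seeding and run unstained samples on the cytometer after an hour, using 405 nm excitation and 450 nm emission. The rise in mean fluorescence over untreated cells, divided by the cube of cell diameter, estimates relative concentration. Her viability dye must avoid this channel, as propidium iodide does.

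She also lacks evidence of inhibition. Lysates taken at two hours, ahead of the fall in total PAK that accompanies death, should be probed for phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their totals. She can skip phospho-stathmin Ser16, a poor reporter in leukemic cells. Phosphorylation should fall over the doses that kill.

Even that agreement would be circumstantial. Her label is earned when an independent intervention suppresses PAK activity to a similar degree and also kills. For knockdowns, that means measuring the remaining phospho-PAK, since partial depletion can leave activity largely intact.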